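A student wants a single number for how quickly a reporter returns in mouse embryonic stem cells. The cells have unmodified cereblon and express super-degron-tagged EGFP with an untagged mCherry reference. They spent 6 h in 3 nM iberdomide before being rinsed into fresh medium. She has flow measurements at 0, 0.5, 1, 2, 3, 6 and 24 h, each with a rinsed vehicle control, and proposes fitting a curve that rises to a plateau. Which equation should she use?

Green fluorescence is background plus a term proportional to tagged protein, while mCherry tracks expression. Therefore define y as (EGFP − background)/mCherry, using geometric means in mCherry-positive cells, divided by the matched vehicle ratio.

If protein is made at a constant rate s and lost at a rate ky, then dy/dt = s − ky. A constant k allows only a steady approach to a plateau. That description fails after 100 nM or more, when the signal rises at 3 h and declines by 6 h, possibly because drug is retained. Her 3 nM dose is below even the 10 nM that permits lasting recovery with wild-type mouse cereblon, so her rising curve is appropriate.

Integrating, with starting value y₀ and plateau P = s/k, gives

y(t) = P − (P − y₀)exp(−kt).

Half the gap closes when exp(−kt) = 1/2, so the number she wants is ln(2)/k.

She should fit y₀, P and k by least squares and inspect the residuals. P stays free because restoration may be incomplete. The fitted k is an empirical rate, and fixing it from untagged EGFP's day-long half-life would predict far too slow a return.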